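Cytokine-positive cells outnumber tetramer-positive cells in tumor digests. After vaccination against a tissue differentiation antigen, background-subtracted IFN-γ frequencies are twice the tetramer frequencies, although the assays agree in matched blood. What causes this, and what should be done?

Most likely, the tetramer is undercounting. T cells against self antigens often have low-affinity TCRs, and antigen encounter in the tumor lowers TCR and CD8 further, so cells can respond to hours of abundant peptide yet stain poorly. Agreement in blood argues against a bad reagent.

1. Test for undercounting by pretreating an aliquot with 50 nM dasatinib for 30 minutes at 37°C, then staining with PE tetramer before anti-CD8. An anti-PE antibody or a dextramer improves detection further. Keep dasatinib out of the cytokine wells, because it blocks activation.
2. Digestion may be damaging CD8 or other surface proteins. Put blood or spleen cells through the same digest, and if staining falls, shorten it, use purer collagenase or dissociate mechanically.
3. Bystander activation may inflate IFN-γ, since peptide-triggered cytokines are absent from the background well. Add brefeldin A from the start, limit stimulation to five hours, and check whether the excess disappears with purified CD8s on pulsed presenting cells.

First, check that both assays use the same live CD3-positive, CD8-positive denominator, including dim cells, since selective cell loss during culture can skew it. Then run the dasatinib and mock-digestion comparisons together, with an irrelevant tetramer control.

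If the gap persists, sort tetramer-negative CD8s and restimulate them to confirm that they contain specific cells. Meanwhile, report both measurements, treat each as a lower bound, and avoid using their ratio as the fraction that is functional.

The cells may still be impaired, because weak producers count as positive. Compare IFN-γ intensity, TNF coproduction and CD107a among responders in tumor, blood and spleen. Also run tenfold peptide dilutions, normalizing each sample to its top-dose plateau. Lower tumor responses at intermediate doses indicate reduced functional avidity.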